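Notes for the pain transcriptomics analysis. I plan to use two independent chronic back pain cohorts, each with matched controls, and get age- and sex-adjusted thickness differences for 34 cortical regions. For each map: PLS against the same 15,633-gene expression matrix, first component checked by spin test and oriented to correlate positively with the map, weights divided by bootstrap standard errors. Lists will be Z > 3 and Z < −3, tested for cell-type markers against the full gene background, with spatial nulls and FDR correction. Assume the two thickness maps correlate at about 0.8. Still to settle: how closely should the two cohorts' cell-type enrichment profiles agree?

With one response variable, first-component PLS weights are proportional to each gene's covariance with the thickness map. Both cohorts use the same expression matrix, so maps correlating at 0.8 should give similar gene rankings, often correlating even more strongly because a few broad gradients dominate cortical expression.

The enrichment profiles should therefore agree closely, with the same leading cell types in the same directions and some differences among borderline FDR calls. Would using 1.96 instead of 3 alter that? It would lengthen both cohorts' lists along similar rankings, shifting enrichment sizes while leaving the agreement largely intact. I'll keep ±3 and report the agreement as an expected consequence of the similar thickness maps.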